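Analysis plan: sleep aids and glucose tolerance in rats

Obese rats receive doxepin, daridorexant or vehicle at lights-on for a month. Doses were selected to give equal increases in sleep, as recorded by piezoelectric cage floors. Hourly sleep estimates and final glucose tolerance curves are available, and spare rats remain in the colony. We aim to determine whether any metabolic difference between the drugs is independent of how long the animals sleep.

Interpretation will depend on first confirming equal sleep by EEG/EMG. The floors respond to stillness and regular breathing, so they can count sedated wakefulness as sleep, particularly under doxepin. Adding rats would only estimate a biased difference more precisely. Evidence for this error is limited and comes from mice, so we will measure it ourselves.

Spare rats will undergo simultaneous piezo and EEG/EMG recording under every treatment, at the study doses and dosing time, in balanced order with washouts. Hourly wake, NREM and REM will be summarized by lighting phase. Within each phase, bias will be piezo minus EEG sleep. Each drug's piezo gain will be corrected by subtracting the difference between its bias and the vehicle bias.

The deciding analysis will be the between-drug difference in EEG total and NREM sleep. Both confidence intervals must lie within a prespecified margin that is small relative to the gain. If they do, duration alone cannot readily explain a metabolic difference. Otherwise, we will retain duration, architecture and direct drug action as candidates and retitrate using EEG.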